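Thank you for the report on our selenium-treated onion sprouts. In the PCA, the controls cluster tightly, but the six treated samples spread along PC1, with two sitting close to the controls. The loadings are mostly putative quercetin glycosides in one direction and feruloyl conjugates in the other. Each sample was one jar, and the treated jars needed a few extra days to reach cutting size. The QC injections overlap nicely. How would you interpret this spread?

The spread most likely reflects real differences among the treated jars, with developmental delay as my first suspect. Overlapping QCs make analytical drift unlikely, and tight controls argue against a general preparation problem. Because the treated jars grew longer, however, selenium's direct effect is confounded with age and light exposure, both of which can shift the balance between flavonols and feruloyl conjugates. Fast and slow sprouts may also differ in phenolics at the same size, so varying shares of stragglers could spread the jars along PC1.

Plot PC1 against days to harvest for each jar. If the two near the controls were cut earliest, timing is a good candidate. Uneven selenium uptake is the next possibility and could itself cause the delay, so measure total selenium in leftover material by ICP-MS. Low values in those two would point to dosing, drainage or seed density. Check also whether they shared a shelf position or solution batch.

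Keep all six in the analysis, and plot the main compounds individually before normalisation to total signal, which can make one class appear to fall when another rises. Opposing loadings alone don't demonstrate pathway diversion, and the identities still need MS/MS and standards.

For now, I would report a variable shift in phenolic profile accompanied by slower growth. Next time, harvest both groups at matched ages and matched sizes using separate jars, and include a lower dose that barely slows growth. If sprouts within a jar reach cutting size days apart, weigh and analyse early and late picks separately, comparing treatments within each cohort with jar as a random effect.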